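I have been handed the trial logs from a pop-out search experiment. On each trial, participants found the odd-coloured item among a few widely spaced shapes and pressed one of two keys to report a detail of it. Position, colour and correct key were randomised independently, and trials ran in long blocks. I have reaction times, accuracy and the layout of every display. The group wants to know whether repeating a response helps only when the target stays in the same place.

My first instinct is to compare each trial with the one before. But priming can look entirely local one trial back while responses from two or more trials back help at other positions. Even a precise zero at lag one would leave the question open, so I need the longer history.

1. I will code lags k = 1 to 8 before dropping any trials, so that exclusions cannot shift the sequence. R_k is +0.5 for a matching response and −0.5 otherwise, and C_k does the same for colour. P_k says whether the current target's location then held a target, a distractor or nothing, and d_k is the distance between the targets.

2. I will regress reaction time on R_k, P_k, their interaction and C_k, with all lags in one mixed model and effects varying by participant. Then I will plot the switch-minus-repeat benefit by lag and position category, with confidence intervals.

3. I will test the different-position benefit at lag one, its average over lags two to five (a window I am fixing now), and their difference. I can claim strict specificity only if both estimates exclude a meaningful benefit, which I must also define beforehand.

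4. I will replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where retention λ lies between zero and one. The candidates are g = 1 everywhere, g = 1 at zero distance and 0 elsewhere, and g = exp(−d/σ). I will fit each by maximum likelihood per participant and compare AIC. Omitting the graded version would force an all-or-none answer.

5. I will score held-out blocks, expecting the advantage over a no-history model to shrink, perhaps by half. I will also overlay predicted and observed lag profiles, since even the winner may predict too much transfer early and too little later.

Evidence for delayed transfer is thin, its mechanism is unsettled, and this regression simplifies the accumulation models behind it. I must estimate its size from these logs.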